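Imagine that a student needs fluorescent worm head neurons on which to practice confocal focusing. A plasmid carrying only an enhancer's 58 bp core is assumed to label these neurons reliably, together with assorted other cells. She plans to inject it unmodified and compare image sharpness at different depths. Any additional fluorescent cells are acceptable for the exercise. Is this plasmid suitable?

**When can a working core mislead?**
It can mislead when taken as proof that the intact enhancer doesn't need its flanks. The twk-16 core retains faint, widespread activity, although substituting the flanks at constant length silences that reporter.

**Does that concern affect her?**
No. She needs dependable labeling, has no use for specificity, and is drawing no conclusion about sequence requirements.

**What should she do?**
She should use the core plasmid as planned, leaving its promoter, spacing, junctions and orientation as tested, and start imaging without building further variants.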